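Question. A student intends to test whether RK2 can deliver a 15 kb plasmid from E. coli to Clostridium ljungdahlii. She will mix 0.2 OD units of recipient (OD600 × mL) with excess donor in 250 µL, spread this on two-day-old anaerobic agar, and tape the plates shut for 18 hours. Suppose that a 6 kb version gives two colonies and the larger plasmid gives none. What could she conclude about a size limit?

Model answer. A negative result is informative only if the event had a fair chance to occur. This event needs two cells to remain connected, yet it is being sought under conditions that preserve the liquid between them. Such conditions tend to suppress transfer, probably because the partners are never immobilised together.

Her recently poured agar will take up the suspension slowly, and the tape will limit evaporation. She is also using roughly 20 to 60 times fewer recipients than the working range, although even good matings convert only about two in a million. Both plasmids are thereby pushed towards the detection limit, where two colonies and none are indistinguishable. She can infer no size limit, and claiming one could lead her to abandon a usable construct.

Because surface water is a major variable in this mating, a fair test begins with agar aged for two weeks, or dried unsealed at 37 °C for one to two days, and then made anaerobic. She should spread 4.5–12 OD units of recipient with 2–20 of donor in about 100 µL, omit the tape, and let the mixture dry completely. Both plasmids should be run in triplicate on that batch, and a shortfall interpreted only when the smaller one gives ample colonies.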